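Four days after a mouse's heart attack, a fibroblast can contain the activation protein αSMA while its fluorescent reporter stays dark, probably because the reporter lags. Most activated cells are then sorted as negative, blurring the comparison.

In developing cortex, a small tracer injection meant to mark neurons projecting to lower brain regions misses the earliest-born group. Assign everything unmarked to the other class, and you can reverse the apparent birth order. Both times, whatever the tool misses is counted on the wrong side.

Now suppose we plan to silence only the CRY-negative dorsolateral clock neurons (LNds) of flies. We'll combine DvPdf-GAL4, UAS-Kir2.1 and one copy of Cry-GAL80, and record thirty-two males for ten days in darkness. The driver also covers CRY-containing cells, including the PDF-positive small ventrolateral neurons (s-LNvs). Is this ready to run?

We have defined our cells as leftovers, and leftovers include anything the removing tool fails to reach. GAL80 is our tracer, and the silenced group is our negative fraction. Any escaping pacemaker would be silenced too, and we would credit its job to the LNds.

That happens here. GAL80 can subtract fewer cells than native protein predicts. This pairing removes the fifth s-LNv and the CRY-positive LNd but spares the four PDF-positive s-LNvs, probably because GAL80 is insufficient there. So add Pdf-GAL80, which blocks this driver in those cells. Before recording, image that combination with GFP and PDF staining beside siblings lacking GAL80, scoring fibres as well as cell bodies.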